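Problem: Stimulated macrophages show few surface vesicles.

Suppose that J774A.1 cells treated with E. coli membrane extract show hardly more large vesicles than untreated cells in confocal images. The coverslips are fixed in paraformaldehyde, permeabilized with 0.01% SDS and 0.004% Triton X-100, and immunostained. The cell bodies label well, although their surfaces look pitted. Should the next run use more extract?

Lower the detergents first, to 0.0015% SDS and 0.0006% Triton in PBS, and permeabilize fresh coverslips for 8 minutes at room temperature. The present mixture, weak as it seems, strips large vesicles from fixed cells and leaves pits, so a low count does not show that stimulation failed.

Keep later solutions free of detergent, and rinse without shaking or squirting the cells. Since even this treatment sheds numerous vesicles, record the counts as lower limits. Repeat at the existing extract dose, handling treated and untreated coverslips identically.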